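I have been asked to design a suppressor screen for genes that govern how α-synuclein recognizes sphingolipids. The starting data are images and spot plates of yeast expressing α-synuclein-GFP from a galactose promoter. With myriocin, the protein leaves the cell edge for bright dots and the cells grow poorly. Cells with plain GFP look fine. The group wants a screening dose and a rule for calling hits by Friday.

Before choosing a dose, I need to know what we would be suppressing. Blocking sphingolipid synthesis can drive even harmless GFP into dots, and make it toxic, if it carries a plasma membrane anchor. Plain GFP barely loads membrane trafficking, so it cannot reveal this. Our screen could return nothing but general trafficking genes.

I'll first put the last nine residues of Ras2 at GFP's extreme C terminus, using our vector and promoter. Untreated, it must sit at the plasma membrane, be harmless and roughly match α-synuclein in abundance. Then I'll titrate myriocin on this construct, α-synuclein, A30P and plain GFP, keeping to doses that plain GFP cells tolerate. I'll score dots at six hours and growth separately at three days, dividing each construct's treated growth by its untreated growth.

The screening dose should be one where α-synuclein's ratio falls clearly below anchored GFP's. Hits that rescue both equally will count as general. If no dose separates them, I'll tell the group that these data cannot support a screen for lipid recognition.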